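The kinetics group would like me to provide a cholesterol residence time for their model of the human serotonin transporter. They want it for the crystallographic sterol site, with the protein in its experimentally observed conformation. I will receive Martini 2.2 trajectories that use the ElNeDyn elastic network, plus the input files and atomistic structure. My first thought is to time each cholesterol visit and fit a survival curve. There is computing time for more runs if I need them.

I need to know what site those visits sample before I time them. In monoamine transporters run with this setup, a core-facing tyrosine swings out into the lipids, and cholesterol binding at this site changes considerably. A clean survival curve could therefore describe a geometry the group did not ask about.

I will align the protein with the human dopamine transporter to find the counterpart of Y274. Then I will run new simulations with it restrained inward during both equilibration and production. My first attempt will be a harmonic restraint of about 1000 kJ/mol/nm² between its outermost bead and a core backbone bead it faces. The target distance will come from the atomistic structure mapped to beads. I will plot that distance to confirm that the residue stays put, and tune the stiffness only for orientation.

I cannot say in advance whether visits will lengthen or shorten. I will calculate occupancy and residence time for both sets with identical contact rules. The group will get both, with the restrained values marked as the model's estimates for the core-facing state.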